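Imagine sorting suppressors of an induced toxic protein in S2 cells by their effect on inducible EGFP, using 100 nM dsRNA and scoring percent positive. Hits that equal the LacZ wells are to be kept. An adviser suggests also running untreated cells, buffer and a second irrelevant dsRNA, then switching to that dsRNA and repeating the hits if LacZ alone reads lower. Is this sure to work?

Let U be the untreated signal. A hit leaves a fraction h of it, and the control leaves a fraction c. The reported ratio is

R = hU / cU = h/c.

Thus R = 1 establishes only that h = c. Control dsRNAs can give c below one in this system, so without the extra wells, hits that reduce expression equally pass unnoticed.

Will those wells expose a drop large enough to matter? Yes, within the assay's precision, because control divided by untreated measures c. The second dsRNA shows whether the drop is shared, though it cannot identify a mechanism. Switching should bring R close to h if the new c is near one. That step has been used, but its guarantee is algebraic, with no direct experimental comparison behind it.

Run all four conditions on one plate with equal induction and matched dsRNA doses, three times independently, recording brightness too. If both dsRNAs fall, keep a dose-matched reference and try less. If only LacZ falls, adopt the other, provided it lacks predicted 19-nucleotide host matches, and repeat the expression and toxicity assays.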